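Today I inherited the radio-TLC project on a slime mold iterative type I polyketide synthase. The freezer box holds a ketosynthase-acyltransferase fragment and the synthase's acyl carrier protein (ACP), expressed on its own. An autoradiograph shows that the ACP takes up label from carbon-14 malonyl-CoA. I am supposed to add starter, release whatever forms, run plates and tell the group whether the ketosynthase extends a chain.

That band only proves loading. Cut loose, this ACP might leave my plate without product even if the ketosynthase is active, and tweaking conditions might never help. I'll put *E. coli* holo-ACP reactions on the first plate too, matching holo concentrations, since a naturally separate carrier can succeed. The precedent is only one avian enzyme, but extra lanes are cheap.

I'll verify priming and both carriers' loading, and include cerulenin controls. Cerulenin-sensitive product with just the bacterial carrier would implicate our ACP. If both fail, I'll question the ketosynthase fragment and try the whole protein.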